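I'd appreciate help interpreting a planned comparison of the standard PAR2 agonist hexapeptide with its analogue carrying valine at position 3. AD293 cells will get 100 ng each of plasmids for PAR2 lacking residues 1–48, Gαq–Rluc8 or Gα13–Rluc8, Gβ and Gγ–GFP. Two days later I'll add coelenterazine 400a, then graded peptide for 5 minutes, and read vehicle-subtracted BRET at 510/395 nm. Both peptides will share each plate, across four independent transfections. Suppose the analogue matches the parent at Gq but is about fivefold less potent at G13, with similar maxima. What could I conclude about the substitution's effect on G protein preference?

Let's first ask whether the sensors could invent this difference. Tag position and sensor abundance can shift each pathway's apparent potency, but we compare both peptides on the same sensor, so those effects largely cancel. An artefact would need to distinguish the peptides fivefold on just one sensor, which is possible but unlikely.

Could receptor reserve hide a general weakness at Gq? With spare receptors, lower efficacy preserves the maximum but still shifts EC50. We see no Gq shift, and similar maxima in both pathways, so that explanation fits poorly.

Could peptide run out or arrive too slowly? Roughly, 100 µL at 100 nM holds 6 × 10¹² molecules, against at most a few times 10¹⁰ receptors per well, so depletion is negligible. Peptides with around micromolar affinity should also equilibrate in seconds, comfortably within our 300 seconds.

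We can conclude that valine at position 3 biases the peptide towards Gq over G13 by about fivefold relative to the parent, through lost G13 potency with no gain at Gq. We would report a between-pathway difference in parent-normalised log(Emax/EC50) of about 0.7, with its confidence interval. That applies to this truncated receptor and assay at five minutes, with native downstream signalling still to be tested.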